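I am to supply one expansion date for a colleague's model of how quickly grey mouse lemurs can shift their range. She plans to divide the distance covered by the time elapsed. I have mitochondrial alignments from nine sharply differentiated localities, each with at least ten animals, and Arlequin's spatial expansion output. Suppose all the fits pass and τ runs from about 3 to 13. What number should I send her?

My first impulse is to send the mean, but her speed estimate would inherit whatever that mean conceals. When structured populations of this species have two nonzero mismatch peaks, the model passes while reproducing only one. Each locality's τ follows its dominant peak, whether younger or older. My average could land between the peaks and describe neither.

So I need the fitted curves drawn over the observations, for each polymorphic locality and for everything pooled. Does the pooled fit skip a nonzero peak that also appears within localities? If every recurring peak is captured, I can use τ as usual.

If one is skipped, I'll list both and note which each τ follows. Then I'll simulate successive expansions at times taken from those peaks before interpreting anything. Even a good visual match would leave secondary contact possible, and the older peak might then date lineage divergence, which is no use for her speed calculation.

In that event, she gets two provisional ages, each calculated as peak position × generation time/(2 × per-site, per-generation mutation rate × sequence length), with ranges across localities and rates. I won't send a mean.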